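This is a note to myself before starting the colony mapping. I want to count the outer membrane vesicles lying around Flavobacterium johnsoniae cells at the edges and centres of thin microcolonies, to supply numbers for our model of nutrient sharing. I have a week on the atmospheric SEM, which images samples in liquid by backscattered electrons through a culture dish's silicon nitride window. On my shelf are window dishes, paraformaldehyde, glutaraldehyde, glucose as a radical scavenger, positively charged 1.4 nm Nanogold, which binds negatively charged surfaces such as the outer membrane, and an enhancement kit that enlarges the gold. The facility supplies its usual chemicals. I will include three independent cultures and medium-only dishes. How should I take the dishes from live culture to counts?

The obvious route is to grow on the window, fix, label with Nanogold, enhance and image in glucose, so let's ask whether the resulting spots would be vesicles. Drying artefacts aren't a concern because everything stays wet. Depth could hide objects, since this microscope sees best near the window, but your colonies are thin. Fixation, glucose and modest exposure should keep beam damage manageable.

What about the label? It recognises negative charge, so it can bind extracellular DNA, protein and polysaccharide as well as outer membrane. Enhancement can then turn a few gold particles into a bright blob of roughly vesicle size. Medium-only dishes reveal background from the medium and reagents, but they contain no secreted matrix. If colony centres hold more matrix, you could get a reproducible gradient of false vesicles. That matrix might also intercept the gold and leave real vesicles unlabelled.

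Could we sort them by shape? Enlarged gold is often round too, and aldehyde-fixed membrane in water scatters too weakly to show whether a body lies beneath it. Shorter enhancement would shrink the grains without revealing that body. We need contrast from the membrane itself. Osmium stains lipids, and I would expect an electron microscopy facility to stock it, along with thiocarbohydrazide, uranyl acetate and lead to strengthen the signal.

So I would grow the three cultures on windows, gently fix them in place with paraformaldehyde and glutaraldehyde, rinse, apply Nanogold, wash into water and enhance briefly. Then have the facility counterstain with osmium, thiocarbohydrazide and osmium again, followed by uranyl acetate and lead. Image in glucose at fixed settings, treating the medium-only dishes identically. On the first day, include a sister dish with counterstain but no gold, to establish what vesicles look like where gold grains cannot imitate them.

I'm fairly confident this will be more trustworthy than gold alone, though the smallest vesicles may escape detection. Count only rounded, counterstained bodies, and give your model retained vesicles per unobscured window area at edges and centres, with each culture as one replicate.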